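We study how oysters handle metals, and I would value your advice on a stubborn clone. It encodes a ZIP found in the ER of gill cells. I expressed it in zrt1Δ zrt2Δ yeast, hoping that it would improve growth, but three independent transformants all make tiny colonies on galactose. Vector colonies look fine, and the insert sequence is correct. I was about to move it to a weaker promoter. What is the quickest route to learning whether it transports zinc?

Keep the present construct, because those tiny colonies may be your assay. An ER ZIP can apparently overload the cytosol with zinc even when uptake is crippled. Weaker expression could erase the effect without explaining it.

Begin by spotting clone and vector on galactose alone and with the membrane-permeant chelator TPEN at 20 µM, or less if the vector grows badly. What counts is whether the oyster clone grows better than it does untreated. Catching up with an inhibited control is insufficient. Recovery argues for cytosolic excess, as zinc removal should do nothing for the cost of making protein.

A 3 mM ZnCl₂ plate is optional. Extra sickness is supportive but ambiguous alone, whereas recovery there suggests ER depletion. If both treatments do nothing, the question remains open.

Follow up in induced cultures, where ZRT1 promoter-luciferase and alkaline phosphatase should both fall below vector levels.

Call TPEN recovery "consistent with zinc transport into the cytosol." Yours may differ from the one transporter behind this advice, and TPEN chelates other metals, so verify with zinc add-back and a transport-dead version.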